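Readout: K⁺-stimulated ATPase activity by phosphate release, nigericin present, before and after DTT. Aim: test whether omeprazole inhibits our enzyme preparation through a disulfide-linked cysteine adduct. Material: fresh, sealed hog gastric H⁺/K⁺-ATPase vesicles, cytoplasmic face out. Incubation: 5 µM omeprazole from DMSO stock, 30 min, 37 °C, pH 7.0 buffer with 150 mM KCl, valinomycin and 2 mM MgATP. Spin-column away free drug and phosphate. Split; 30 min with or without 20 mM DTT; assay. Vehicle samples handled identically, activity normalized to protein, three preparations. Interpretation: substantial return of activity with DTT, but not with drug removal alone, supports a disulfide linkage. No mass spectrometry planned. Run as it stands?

The first thing I wonder about is pH 7.0, because omeprazole is a prodrug and needs acid to become the species that reacts with cysteine. But the pH that matters is inside the vesicles. Yours are sealed with the cytoplasmic face out, so MgATP reaches the pump, and KCl with valinomycin supplies the luminal potassium it needs to keep cycling. They should acidify, trap the weak base and activate it right beside the luminal cysteines. Nigericin would collapse that gradient, but it only appears in the assay, after the adduct should have formed.

Could the ATP run out, or inhibition shut off acidification too soon? ATP use depends on how much protein you add, but pumping should establish the gradient early, and a covalent adduct persists after the gradient fades. At worst you would see little inhibition against vehicle, which couldn't be mistaken for a rescue.

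Then can DTT reach a bond on the inside? It's small and mostly uncharged at this pH, so it crosses membranes, and 20 mM for half an hour is a generous treatment. A buried adduct might resist reduction, but you're asking for substantial recovery, so it needn't be complete.

What about drug that stays in the vesicles through the column? Neutral omeprazole can diffuse out, and nigericin prevents renewed acid activation during the assay. Any leftover activated drug would be quenched by DTT, but quenching alone wouldn't revive enzyme that was already modified. And if inhibition simply wore off with time or dilution, your sample without DTT would recover too.

DTT might also stimulate a partly oxidized preparation or affect phosphate colour development. Your vehicle samples get the same DTT, though, so either effect shows up there and is accounted for in the comparison. The column removes phosphate from the first incubation, protein normalization handles column losses, and nigericin gives potassium access to the lumen, so a change in leakiness shouldn't masquerade as recovery.

That leaves whether you need mass spectrometry. You would want it to identify the residue, but inhibition that survives drug removal and reverses with a thiol supports a disulfide linkage, which is all you're claiming. I'd run it as it stands.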